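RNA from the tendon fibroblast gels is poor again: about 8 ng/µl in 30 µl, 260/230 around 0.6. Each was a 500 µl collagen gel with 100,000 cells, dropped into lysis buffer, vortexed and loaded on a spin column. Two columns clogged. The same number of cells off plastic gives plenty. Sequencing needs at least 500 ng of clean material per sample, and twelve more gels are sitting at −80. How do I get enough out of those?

Most likely undissolved collagen is clogging the columns, trapping RNA and carrying over guanidine. Switch to TRIzol with proper homogenisation, trying it on a spare gel first.

Pulverise each gel under liquid nitrogen and add 1.5 ml TRIzol LS before it thaws (or 5 ml ordinary TRIzol). Homogenise completely, spin at 12,000 g for ten minutes at 4°C, and phase separate the supernatant with chloroform.

Mix the aqueous phase with an equal volume of 70% ethanol and load one column in batches. Treat with DNase, add an extra ethanol-based wash, spin dry and elute twice with the same 30 µl.

Check integrity and aim for 17 ng/µl by Qubit. If you fall short, ask about low-input libraries, which can use 10 to 100 ng, before pooling replicates.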